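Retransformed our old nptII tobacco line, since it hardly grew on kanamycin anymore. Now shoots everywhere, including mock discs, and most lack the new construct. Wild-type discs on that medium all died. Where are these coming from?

They are almost certainly coming from the line's original nptII. Poor growth on kanamycin suggests the gene was partly silenced, and silencing can lift during callus formation and regeneration. Discs may also tolerate a dose that stunts whole plants. Your mock shoots show that resistance needs no new DNA, and the dead wild type shows that the medium works.

I would repeat with another marker, since raising the kanamycin is unlikely to separate old resistance from new.

- Move the construct into a hygromycin vector and select at about 20 to 30 mg/L, or use bar with 3 to 5 mg/L phosphinothricin. First find the lowest dose that stops this line's discs regenerating over four weeks.
- If recloning is awkward, transform wild type with the existing vector, then cross to the old line and genotype the progeny for both constructs. If you don't need the old transgene, skip the cross.
- If you only need a few lines, your positive shoots may be enough. Confirm them with construct-specific PCR and expression, and include a vir gene PCR to exclude lingering Agrobacterium. They may be chimeric, so check transmission to T1 seedlings.

Before investing in any route, check that the old line still expresses the gene you keep it for. It may have been silenced along with nptII, and a shared promoter such as 35S could carry that silencing to your new construct. Early seed stocks would then be a better starting point.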